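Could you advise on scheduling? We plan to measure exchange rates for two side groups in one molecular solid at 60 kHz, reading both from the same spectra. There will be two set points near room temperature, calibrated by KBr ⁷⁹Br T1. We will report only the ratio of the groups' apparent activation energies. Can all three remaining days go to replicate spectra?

Pulse heating is the usual concern, but both groups share a sample and a pulse sequence, so they warm together.

I did pause at the lone thermometer, since repeating one method hides its bias. Plankton feeding predictions can likewise survive resampling yet reverse with another reference database, probably because of gaps in coverage. KBr T1 can disagree with the KBr shift by about 10 K and exaggerate a span by half while matching set-point steps. The cause is unknown and labs differ, so anyone reporting absolute energies should check both against methanol.

For that error to matter, though, temperature must remain in your answer. Each energy is R ln(k₂/k₁) divided by (1/T₁ − 1/T₂), with the same two temperatures for both groups. That divisor cancels exactly in your ratio. Keep the routine calibration and give all three days to replicates.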